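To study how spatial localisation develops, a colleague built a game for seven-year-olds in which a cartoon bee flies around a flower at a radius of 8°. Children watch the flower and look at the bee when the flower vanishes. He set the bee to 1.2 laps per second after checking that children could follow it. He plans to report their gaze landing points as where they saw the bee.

A quick analysis could blame children's perception for an eye movement error. Even adults would land about 30% short here, since saccades lose amplitude well before tracking fails. He should choose the fraction of the radius that saccades must cover and limit speed accordingly. Requiring 85% allows about 20°/s along the path. Dividing by the circumference gives 0.4 laps per second, and wider circles need proportionally fewer. That scaling is tentative and may differ in children, so he should first check resting and slowly flying bees at two radii.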